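Can a routine temperature spoil a sample that still looks sound? In Western blotting, which detects proteins as bands, warming to just 37 °C in detergent can erase the band of a very hydrophobic membrane protein, probably through aggregation. Other proteins appear normally, so the missing one seems never to have been made.

Cold can be just as selective. In crude yeast membranes, the proton pump Pma1 loses activity during frozen storage, even in glycerol. If the cells were also starved, it may become undetectable while other enzymes keep the assay signal alive. In both cases, what withstands the handling hides what doesn't.

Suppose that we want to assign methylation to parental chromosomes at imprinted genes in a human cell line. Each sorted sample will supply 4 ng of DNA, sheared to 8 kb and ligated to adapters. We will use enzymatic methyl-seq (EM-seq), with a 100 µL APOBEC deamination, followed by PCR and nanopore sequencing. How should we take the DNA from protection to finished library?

Deamination needs single strands, which conventionally means heating scarce material and assuming that it all remains usable. Such treatments tend to remove the most vulnerable members of a mixture. Here those are the long strands, since one break between adapters prevents amplification. The survivors, like the other yeast enzymes, still give a signal, but we would have fewer independent molecules linking methylation to parental variants.

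Unlike a protein sample, this DNA cannot simply skip the treatment, so let solvent do more of the melting. About 67% formamide at 80 °C gives more library, and apparently greater complexity, than the standard 20% at 85 °C, probably because more long strands survive.

1. After TET2/BGT protection and bead cleanup, elute in 6.6 µL.
2. Add 13.4 µL formamide, hold at 80 °C for 10 minutes, and chill immediately.
3. Add deamination reagents directly, to 100 µL. APOBEC tolerates this formamide without cleanup.
4. After deamination, purify and amplify with a uracil-tolerant, long-range polymerase.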